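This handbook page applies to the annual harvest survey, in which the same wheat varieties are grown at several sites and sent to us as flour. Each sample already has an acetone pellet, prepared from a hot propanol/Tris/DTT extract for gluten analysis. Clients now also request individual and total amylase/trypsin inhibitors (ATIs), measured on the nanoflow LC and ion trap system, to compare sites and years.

Totals taken straight from the gluten pellets will probably be too low, particularly for flours rich in 0.19, 0.53 or the amylase/subtilisin inhibitor WASI. Nearly complete protein recovery does not prevent this, and extra CM-type recovery should not be expected to offset it. Start again from flour.

1. Weigh out 50 mg and extract it twice with 0.5 mL of 50 mM ammonium bicarbonate (pH 7.8), allowing 30 minutes at room temperature each time. This choice matters most, because ATIs are salt-soluble and later calibration cannot restore missing protein.
2. Combine the supernatants and dry them under vacuum. This avoids a precipitation in which ATIs might be discarded.
3. Redissolve in Tris (pH 8.5) and 1-propanol, mixed equally, and add labelled peptides. These compensate for ion suppression, but not for extraction or digestion losses.
4. Reduce and alkylate to open the disulfide-bonded proteins. Dry them and digest overnight with trypsin.
5. Review peptide specificity yourself, since database entries overlap. With absolute calibration, subtract moles of a 0.53-specific peptide from moles of shared peptides to obtain 0.19. Relative measurements need a specific peptide for each.
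6. Run durum flour to catch misidentification. It should contain little or no 0.19, CM1, CM17 or chymotrypsin inhibitor WCI.
7. Report mg/g as whole-extract nanomoles times kDa, divided by milligrams of flour. Give ATI per total protein as well, because protein varies between sites.
8. Before adopting this procedure, process representative flours by both routes in replicate and compare every ATI. Other laboratories' findings are mixed, and bicarbonate may also leave some behind. Trace losses by testing the acetone supernatant and re-extracting the residue.

If a client needs gluten and ATIs from one extract, the propanol route is acceptable, with its ATI totals marked as probably low. Never mix routes across sites or years, because there is no established conversion between them.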